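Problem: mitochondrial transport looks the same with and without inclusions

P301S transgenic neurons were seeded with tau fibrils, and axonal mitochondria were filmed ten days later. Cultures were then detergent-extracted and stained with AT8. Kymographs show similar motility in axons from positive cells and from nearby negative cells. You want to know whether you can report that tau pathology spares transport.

**Possible cause:** Both groups may be affected. Extraction can strip away diffuse and punctate AT8 signal induced by seeding, and equally impaired controls, at fraction f, scale the difference by (1 − f). Support is limited, findings vary between labs, and effects on transport need testing in your cultures.

**Check:** Film seeded and unseeded cultures, both P301S and wild-type. Above all, compare negative neighbours with unseeded P301S neurons. Poorer transport suggests missed pathology or network effects. Also pilot AT8 with a neuronal marker on seeded and unseeded P301S cultures, permeabilising only after fixation in 4% paraformaldehyde.

**Remedy:** If seeding raises unextracted AT8, stain filmed coverslips that way and reserve extraction for sisters. Start thresholds at the unseeded 95th to 99th percentiles, using identical imaging. Blindly score inclusions, early pathology and apparently unaffected cells separately. The last must be at baseline throughout, including the filmed axon.

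If AT8 is high either way, score just inclusion status with MC1, pFTAA or extraction. In both cases, compare within coverslips and try several cutoffs.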